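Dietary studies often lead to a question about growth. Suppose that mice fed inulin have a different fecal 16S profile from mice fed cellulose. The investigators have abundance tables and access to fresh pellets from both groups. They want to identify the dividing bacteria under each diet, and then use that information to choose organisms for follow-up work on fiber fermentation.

Label the cells in fecal supernatant mixed 1:1 with reduced brain heart infusion broth containing hemin, using 20 µM EdU anaerobically for three hours at 37°C. Tenfold-diluted supernatant alone seems more natural but yields essentially no labeled cells, leaving nothing to sort, sequence or choose candidates from. The mixture labels about as well as pure broth. Because the evidence is limited, verify this for each diet with a pure-broth control, subtracting clicked no-EdU background. Candidates selected this way show replication potential in the supplied medium, which does not establish that they were dividing in the gut.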